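A metabolite analyst would naturally assume that identically handled extracts stay comparable. Yet the cofactor NADP probably breaks down and switches form during extraction and storage, unequally in different groups, so even the direction of a change can come out wrong.

My other reading was on DNA cleanup. While an enzyme is digesting leftover primers, the polymerase from the previous step is still working, and turns them into duplexes that escape digestion. In both cases the chemistry outlasts the step I'd have called finished.

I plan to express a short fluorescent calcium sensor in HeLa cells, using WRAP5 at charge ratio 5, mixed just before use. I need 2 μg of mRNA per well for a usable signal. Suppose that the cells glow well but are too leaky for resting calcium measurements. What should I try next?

My tube may be unfinished too, with peptide still free to move, and I'd be sampling only its earliest state. Excess free peptide probably causes the leaks and may slowly join particles or stick to plastic. By always mixing fresh, I could reject a usable carrier. Those other fields need to halt the change, but I want it to proceed.

Storage time is the variable to try. The evidence is slight, but 30–90 days of refrigeration after mixing seems to remove most toxicity while leaving good expression. I'll hold assembled particles at 4 °C for a month, reserving unmixed stocks for a fresh control on the same plate. I'll switch if lactate dehydrogenase release falls well below 20% of full lysis and the sensor stays bright.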